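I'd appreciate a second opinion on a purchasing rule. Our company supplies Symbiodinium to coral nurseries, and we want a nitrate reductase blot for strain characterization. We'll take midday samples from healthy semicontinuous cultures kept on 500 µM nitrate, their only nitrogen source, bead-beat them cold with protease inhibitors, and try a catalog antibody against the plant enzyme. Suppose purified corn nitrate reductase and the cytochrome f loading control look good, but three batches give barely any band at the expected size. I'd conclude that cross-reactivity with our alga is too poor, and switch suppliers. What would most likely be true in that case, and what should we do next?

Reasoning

Good corn and cytochrome f signals would show that detection, transfer and general extraction work. Cold lysis with inhibitors makes wholesale degradation less likely, while midday sampling without ammonium removes the obvious causes of repression. None of this establishes how much nitrate reductase is in the lane.

Suppose a cell holds about 20 picograms of nitrogen and 100 of protein, and grows at 0.3 per day. It then needs to reduce roughly six nanomoles of nitrate per minute per milligram of protein during daylight. Pure enzyme handles on the order of a hundred micromoles per minute per milligram, so less than a ten-thousandth of cell protein could meet demand. That is about one nanogram in a 20 microgram lane, which could be faint even with a reasonably cross-reactive antibody. Healthy growth on nitrate therefore does not guarantee a strong positive sample.

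The nominal supply is no guarantee either. At that nitrogen content, 500 µM supports only about 350,000 new cells per milliliter, so dense cultures could run low between dilutions. Three batches grown alike would share either limitation.

Scarce enzyme in these acclimated cultures is the better working explanation, with moderate confidence, since poor recognition of a distant dinoflagellate protein remains plausible. The faint bands alone should not trigger a supplier change. The next step is to try for a stronger algal positive by withholding nitrogen for a few days, restoring nitrate in the light, and sampling over the following day alongside an ammonium-grown negative. Measure nitrate reductase activity in those extracts, and blot them beside corn enzyme diluted to below a nanogram. An inducible band would justify keeping the antibody and changing the sampling protocol. Switching makes sense if algal lanes stay blank at activities for which the corn enzyme is easily seen.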